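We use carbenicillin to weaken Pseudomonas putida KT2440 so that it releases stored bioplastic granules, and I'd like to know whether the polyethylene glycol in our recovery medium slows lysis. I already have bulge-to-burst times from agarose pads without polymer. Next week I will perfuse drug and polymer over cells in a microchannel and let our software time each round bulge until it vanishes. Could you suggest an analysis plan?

Book an additional channel run without polymer, using the same carbenicillin dose, pump setting and medium change. That is the reference you need, because your pads differ in both polymer and flow.

Even slow perfusion can pull a bulge off its cell. It then ceases the growth that leads to bursting, and your software could keep timing it long after the parent has lysed. You might reject a perfectly good recovery medium.

Film at least every two seconds and start timing at one resolvable radius throughout. Review the tracks for gaps or independent movement, and label those events as detachment. From then on, follow the cell body separately, since its fate matters for granule release. Censor objects that drift out of sight or survive the movie.

Analyze detachment and rupture as competing outcomes. Present the proportion detached and lifetimes with and without those bulges, with bootstrap intervals. Quietly removing them would favor early bursts.

Support for this effect is thin and comes from E. coli, so check whether your persistent bulges actually separate and stop expanding.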